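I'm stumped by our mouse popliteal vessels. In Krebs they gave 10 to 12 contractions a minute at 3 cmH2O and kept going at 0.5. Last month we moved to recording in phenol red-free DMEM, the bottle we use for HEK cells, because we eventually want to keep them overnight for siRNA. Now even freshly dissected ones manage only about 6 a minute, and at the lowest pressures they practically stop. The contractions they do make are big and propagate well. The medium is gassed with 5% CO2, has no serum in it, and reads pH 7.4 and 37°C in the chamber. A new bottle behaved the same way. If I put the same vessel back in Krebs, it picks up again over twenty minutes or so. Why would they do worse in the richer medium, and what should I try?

The likeliest reason is glucose. DMEM for HEK cells usually contains 25 mM, against 5 to 11 in Krebs. That much can slow mouse popliteal pacemaking through KATP channels, especially at low pressure, while leaving contractions strong. DMEM is also hyperosmotic, typically 330 to 350 mOsm/kg against roughly 290 to 300 for Krebs, but these vessels seem to tolerate modest rises.

1. Check the label for 4.5 g/L glucose. If so, try the same vessel in low-glucose DMEM (1 g/L, or 5.5 mM), allowing 30 minutes before testing at 3 and 0.5 cmH2O.
2. To confirm, raise Krebs to 25 mM glucose and compare with Krebs given the same addition of mannitol. Slowing only with glucose implicates it, and recovery with 1 µM glibenclamide supports KATP involvement.
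3. If both slow it, or low-glucose DMEM doesn't help, measure osmolality, sampling from the chamber to catch evaporation. Dilute the low-glucose medium with sterile water to match Krebs, restore calcium to your Krebs level, and recheck pH after gassing.
4. If that fails too, try 100 µM L-NAME, since DMEM's arginine may support more nitric oxide production. Compare with its effect in Krebs, because it can raise frequency there too.

If low-glucose DMEM works, use it overnight too. Check the glucose in any alternative, since DMEM/F12 still has about 17.5 mM.

Whatever the cause, you can culture in medium and record in Krebs after 30 to 45 minutes of washout. Include untransfected cultured vessels alongside your scrambled controls, because a night in culture can itself change pumping.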